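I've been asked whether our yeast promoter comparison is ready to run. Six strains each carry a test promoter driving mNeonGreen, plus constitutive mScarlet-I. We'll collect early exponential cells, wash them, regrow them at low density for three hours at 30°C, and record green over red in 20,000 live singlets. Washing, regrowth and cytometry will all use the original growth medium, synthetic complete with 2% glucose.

The wash and transfer make me pause, because they come just before an indirect readout. If handling changes how well a reporter shines, I'll mistake that for a change in how much was made.

Yeast deprived of glucose can do this. Some cells acidify strongly, and mNeonGreen dims, probably from the acid, while mScarlet-I stays bright despite its similar quoted pKa. A uniform promoter then seems to have two states, and one needs a red reporter divided by forward scatter instead.

But do our cells ever go without? The wash contains glucose, so does the tube at the cytometer, and a dilute culture won't consume 2% in three hours. These are unstressed, growing cells, for which the ratio works. I'll approve the plan as written and divide green by red.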